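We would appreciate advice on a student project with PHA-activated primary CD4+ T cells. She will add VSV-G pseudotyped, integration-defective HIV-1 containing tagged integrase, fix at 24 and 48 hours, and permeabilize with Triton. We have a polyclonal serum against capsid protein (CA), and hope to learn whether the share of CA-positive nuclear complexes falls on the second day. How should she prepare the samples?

She needs both PF74 and methanol. In these cells nuclear CA is shielded even from polyclonal serum, so your preparation would suggest CA loss on both days. One treatment alone works in HeLa-derived cells but leaves hers dim.

Have her add 15 µM PF74 for the last 2 hours before each harvest. After formaldehyde and Triton, she should extract with ice-cold methanol for 10 minutes, then stain. The drug can change location, capsid integrity and DNA exposure, so study those without it. Score both time points using the combined preparation.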